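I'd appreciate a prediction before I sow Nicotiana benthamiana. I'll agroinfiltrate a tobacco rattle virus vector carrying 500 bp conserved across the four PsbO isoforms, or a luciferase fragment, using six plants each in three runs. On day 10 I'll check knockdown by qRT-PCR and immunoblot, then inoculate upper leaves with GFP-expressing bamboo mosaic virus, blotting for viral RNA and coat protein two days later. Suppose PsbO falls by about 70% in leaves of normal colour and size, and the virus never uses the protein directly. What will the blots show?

Let's start with what a silencing comparison relies on. It works most cleanly when losing the target leaves the leaf an equally good host in other respects. Here we are depleting part of the oxygen-evolving complex, and bamboo mosaic virus replicates in association with chloroplasts, so an indirect effect deserves a look.

How large would it need to be? To get a convincing drop on a blot, say twofold, we would need to compromise the cell's energy supply, translation or chloroplast membranes substantially. A 70% knockdown may well lower photosystem II efficiency, and green leaves don't exclude that. But normal colour and size suggest that chloroplasts are largely intact and the carbon supply is adequate. At growth-room light there is usually spare photosynthetic capacity, and two days of local infection makes a modest demand on a leaf that also has respiration and reserves. Altered redox signalling could nudge defence either way, but we have no good reason to expect a large effect.

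We also rely on the rattle virus affecting both groups alike. The luciferase control carries the same vector infection and shares no target sequence with the GFP virus, so that is reasonably covered.

We should therefore expect viral genomic RNA, subgenomic RNAs and coat protein at about control levels, with at most a modest shift, alongside a clearly weaker PsbO band. We can sow as planned. If a large drop does appear, chlorophyll fluorescence and a challenge with an unrelated virus would help separate general impairment from a specific requirement.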